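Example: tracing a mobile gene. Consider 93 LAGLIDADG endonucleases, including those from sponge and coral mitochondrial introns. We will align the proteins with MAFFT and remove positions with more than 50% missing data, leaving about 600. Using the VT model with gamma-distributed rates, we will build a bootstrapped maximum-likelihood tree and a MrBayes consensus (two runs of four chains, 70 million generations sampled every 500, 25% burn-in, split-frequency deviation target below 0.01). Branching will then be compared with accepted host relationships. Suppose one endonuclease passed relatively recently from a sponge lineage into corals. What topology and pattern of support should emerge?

Let's follow the gene from its sponge donor to a number on a branch. On entering a coral, it carries the substitutions accumulated in that sponge lineage. After a recent transfer it has little time to diverge, so coral copies should resemble the donor's more than other sponge copies do. It may later be lost from some hosts, leaving a patchy distribution. If we never sampled the donor, its nearest sampled relative stands in.

Next the proteins enter MAFFT, and trimming discards sparsely occupied columns. Could we lose the signal or keep misaligned sequence? Distant LAGLIDADG proteins align poorly, which can blur deep branches. But erasing this relationship would require scrambling nearly identical sequences, which are the easiest to align. Their shared residues should survive, although slow mitochondrial evolution in sponges and corals may leave few differences for ordering the tips.

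Then the columns become trees. Could the chains stall and give misleading support? Each run yields 140,000 samples, with 105,000 left after burn-in, which is generous for 93 sequences. Length alone proves nothing, but two independent runs reaching a split-frequency deviation below 0.01, with stable traces, would make this unlikely. Both would have to settle on the same wrong grouping, and the maximum-likelihood analysis provides a separate check. Any remaining mixing trouble should mainly affect deep, weak nodes.

We should therefore see the coral copies nested within sponge endonucleases, joined by short branches to the donor lineage, in conflict with the host tree. Both methods should support that sponge-plus-coral grouping strongly, with posteriors near 1 and bootstraps usually somewhat lower, roughly 80 to 100%, while the backbone and nearly identical tips may remain unresolved. Supported nesting on a sensibly rooted tree indicates the sponge-to-coral direction. If sparse sampling gives only a sister pairing, it supports transfer but leaves the direction open.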